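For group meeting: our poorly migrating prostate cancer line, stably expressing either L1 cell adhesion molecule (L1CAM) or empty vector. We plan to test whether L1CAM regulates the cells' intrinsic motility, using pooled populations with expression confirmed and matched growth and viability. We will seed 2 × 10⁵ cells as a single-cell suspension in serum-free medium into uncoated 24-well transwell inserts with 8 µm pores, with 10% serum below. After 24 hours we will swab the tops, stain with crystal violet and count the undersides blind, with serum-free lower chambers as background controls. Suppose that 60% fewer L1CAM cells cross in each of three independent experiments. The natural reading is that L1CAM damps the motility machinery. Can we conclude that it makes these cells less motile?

Fewer cells underneath could mean fewer live cells to start with, but growth and viability are matched. Pooled populations make a clonal quirk unlikely, and blind counts across three experiments make me believe the difference. So what does a cell have to do to get across?

A standard 24-well insert has about 0.33 cm² of membrane. With 2 × 10⁵ cells, that leaves roughly 165 µm² each. A rounded cell 15 µm across covers about 175 µm² before it even spreads. Your single-cell suspension should therefore settle into a packed layer, probably piled up in places, with nearly every cell touching neighbours for most of the 24 hours.

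Would crowding affect both populations equally? Competition for pores should, as should the gradual fading of the serum gradient. But L1CAM is an adhesion molecule that binds L1CAM on neighbouring cells. Those contacts can form over minutes to hours, well before most cells of a poorly migrating line would cross. And an uncoated membrane, with only whatever protein arrives from the serum or the cells, may offer little competing grip. To get through an 8 µm pore, an L1CAM cell may have to pull free of neighbours that hold it much more tightly. That could plausibly cut crossing by 60% with the motility machinery working perfectly well.

Do the serum-free lower chambers separate those possibilities? They show how much crossing occurs without attractant, but the cells above are just as crowded, and either stronger cohesion or weaker motility would reduce the response to serum. Swabbing then removes the layer where you might have seen clusters. We don't know that cohesion is responsible, but nothing here excludes it, and more repeats would not help.

Seeding fewer cells would reduce contacts, though it would also thin out already low counts, and you still wouldn't know which cells had been alone. Intrinsic motility is better measured on cells you can see are isolated.

So at group meeting, I'd say that L1CAM reduces transwell crossing at high density, and that we can't yet call the cells less motile. Then I'd compare their speeds by time-lapse, plating both populations sparsely on the same surface and scoring cells only while they have no contact with neighbours.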